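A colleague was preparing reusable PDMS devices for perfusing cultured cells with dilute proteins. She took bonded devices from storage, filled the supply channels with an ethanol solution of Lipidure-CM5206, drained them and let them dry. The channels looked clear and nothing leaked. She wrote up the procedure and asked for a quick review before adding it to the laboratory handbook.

The solvent should change before this becomes standard practice. Applied from pure ethanol, this phosphorylcholine polymer may give PDMS almost no protection against protein adsorption, and visual inspection cannot reveal that. Chloroform swells the rubber, probably allowing chains to enter and become caught as it contracts. The resulting blocking can withstand ethanol washes and heat sterilisation, which suits reusable devices.

The handbook should specify 0.5 wt% polymer in ethanol/chloroform at 1:9 by volume, handled with glass and PTFE under a fume hood. Establish a short contact time that leaves a spare device intact, then fill and drain the supply channels, sparing surfaces meant for cells. Dry to constant weight and original size, sterilise, and flush with buffer.

Since the evidence is limited, include an acceptance test. Run 0.2 mg/mL FITC-BSA through bare, ethanol-coated and newly coated channels for three hours, rinse with water, and image with fixed confocal settings. Accept the coating if its walls are clearly dimmer than bare ones, and recheck after cleaning.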